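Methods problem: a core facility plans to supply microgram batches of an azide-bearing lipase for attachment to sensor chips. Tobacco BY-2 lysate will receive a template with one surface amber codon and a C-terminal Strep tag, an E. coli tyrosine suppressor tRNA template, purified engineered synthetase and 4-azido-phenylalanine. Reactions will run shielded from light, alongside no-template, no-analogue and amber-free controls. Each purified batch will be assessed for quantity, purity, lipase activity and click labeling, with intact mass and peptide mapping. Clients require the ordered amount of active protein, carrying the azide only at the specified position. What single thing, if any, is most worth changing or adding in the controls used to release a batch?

Let's start with what could reach a client in the wrong form. Termination at the amber codon gives a fragment without the C-terminal Strep tag, so we lose it during purification. Poor suppression therefore costs yield, which we measure on the purified material anyway.

Next we have full-length protein with a natural amino acid at the amber site. The E. coli tyrosine pair is largely orthogonal in a eukaryotic lysate, but the engineered synthetase may accept some tyrosine, and plant tRNAs can read through UAG. The no-analogue reaction reveals that tendency, while intact mass and peptide mapping tell us whether it occurred in the actual batch, where the analogue competes.

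Could we incorporate the azide and then lose it? Shielding deals with photolysis, but reducing agents in the lysate can convert an aryl azide to the amine. That product is 26 Da lighter and cannot click, so we have two independent ways to see it. It lies only 1 Da from the tyrosine product, but we can distinguish those at the peptide level.

Now we put the azide in the wrong place. Misincorporation at sense codons would give click labeling of the amber-free protein made in the same mixture, along with unexpected masses in the product. Suppression of the lipase's own stop codon, if it were amber, would produce an extension visible by intact mass. Any labeled lysate proteins would have to survive purification and escape both the purity assessment and the no-template control.

That leaves activity. Plant esterases could inflate the reading, but the no-template control exposes their carryover. Damage from the substitution would appear as lower specific activity than the amber-free enzyme, and measuring both quantity and activity on every batch keeps us from filling an order on protein mass alone.

Each plausible failure already meets a measurement that would reveal it, so we run little risk of releasing a bad batch and can go ahead with the controls as planned.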